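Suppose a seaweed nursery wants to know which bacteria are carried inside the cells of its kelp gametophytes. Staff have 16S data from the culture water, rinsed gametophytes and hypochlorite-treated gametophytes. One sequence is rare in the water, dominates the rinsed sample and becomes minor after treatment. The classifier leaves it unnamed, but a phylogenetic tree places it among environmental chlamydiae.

**1. Why does the chlamydial placement matter?**

Known chlamydiae replicate only inside eukaryotic cells, so ancestry favors internal replication despite the decline. It does not identify the host. Use 18S sequencing to look for amoebae or other eukaryotes growing with the kelp.

**2. Why can the staff not conclude that the bacterium lives on the surface?**

A resident of algal cells can supply around a third of reads before bleaching and less than a twentieth afterward. Hypochlorite might damage DNA within the host, or an extracellular stage might outnumber the internal one. Ordinary surface attachment also produces a decline, so the data fit all three. Support for this caution is limited, the DNA damage is hypothetical, and kelp may respond differently from microalgae.

**3. What should they report, and what would settle the matter?**

They should state both percentages, list the three explanations and describe the taxon as closely associated, with unresolved location. Settling it requires taxon-specific fluorescence in situ hybridization, an antisense control and orthogonal confocal views of many cells, ideally confirmed by transmission electron microscopy.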